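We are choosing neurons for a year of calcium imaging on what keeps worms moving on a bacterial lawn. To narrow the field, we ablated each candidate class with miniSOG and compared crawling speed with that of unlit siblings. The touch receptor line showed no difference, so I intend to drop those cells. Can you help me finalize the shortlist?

Keep the touch neurons until you have compared that line's unlit animals with transgene-free worms of the same background. Carrying miniSOG in these cells can slow crawling even in darkness, leaving little for ablation to remove. Not every lab sees this, so test your stock.

Film both genotypes side by side as undisturbed hermaphrodites on food, with a mec-4 mutant as a slow reference. If unlit carriers lag, mark the cells as unresolved and retest with a lower-expression line. Drop them only if lit and unlit carriers both match noncarriers while the mutant is slow.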